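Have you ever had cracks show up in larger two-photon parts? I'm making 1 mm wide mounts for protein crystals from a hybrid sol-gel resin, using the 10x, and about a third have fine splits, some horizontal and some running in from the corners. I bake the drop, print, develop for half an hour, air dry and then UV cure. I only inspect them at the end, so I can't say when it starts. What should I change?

Cracks are common at this size, usually from shrinkage stress during development and drying. Corner cracks fit that, while horizontal splits suggest weak bonding between layers or stitched blocks.

Round the corners, hollow out thick sections and cut the layer spacing by about a quarter, adding overlap at any block joins. Move the parts from developer to rinse without drying, UV cure them while submerged, then dry slowly under a cover.

On the next run, inspect after printing, in the rinse, after curing and after drying. Cracks present before development call for checking the bake, since leftover solvent adds shrinkage, and lowering the power if you see bubbles. Cracks appearing in the liquid suggest underexposure, so raise the dose slightly. If they still appear on drying, try critical point drying.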